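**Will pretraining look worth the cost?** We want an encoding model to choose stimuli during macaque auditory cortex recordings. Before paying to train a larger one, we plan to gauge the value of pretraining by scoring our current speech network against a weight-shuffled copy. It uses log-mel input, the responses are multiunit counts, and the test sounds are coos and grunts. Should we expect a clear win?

**Best answer:** Your decision is between training and not training, yet your test is between a trained system and a broken one. Whenever the comparator is worse than the option you would really use, the investment gets credit for repairing harm that the test itself caused.

Your real alternative has small random weights that usually carry most of the input forward. The shuffled copy has typically larger weights in the wrong places, probably saturating units, and it can predict worse than a plain spectrogram. The penalty can be especially large for monkey vocalizations, though its size needs measuring on your data. You may well see a clear win and pay for an improvement that is partly illusory.

Make the comparator a default-initialized network, run over several seeds, with unchanged fixed preprocessing and nothing loaded from the checkpoint, including normalization statistics. Confirm that its early layers roughly equal a linear model of the log-mel input with matching lags. Base the spending decision on trained minus re-initialized, and be prepared for a modest margin, since your network is already handed a spectrogram.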